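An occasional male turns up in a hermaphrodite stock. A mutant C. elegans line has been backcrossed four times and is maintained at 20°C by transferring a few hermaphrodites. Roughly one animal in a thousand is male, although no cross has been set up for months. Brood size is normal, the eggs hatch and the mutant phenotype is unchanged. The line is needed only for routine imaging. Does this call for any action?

No action is needed. One male in a thousand is normal for C. elegans at 20°C, where wild-type hermaphrodites produce about 0.1 to 0.2% males by selfing. They arise when the X chromosomes occasionally fail to separate at meiosis, giving an XO animal, so no cross is required. The normal brood size, good hatching and unchanged phenotype all fit a healthy stock.

Keep maintaining the line as you are. Picking L4 hermaphrodites for transfers ensures that they are unmated, although an occasional mating with a sibling won't change the genotype of a homozygous line. For imaging, just pass over the males, which as adults are slimmer and have a blunt, fan-shaped tail.

If you ever see a plate with many males, the usual explanation is that you transferred a mated adult or the plate got warm. Starting a fresh plate from a few L4 hermaphrodites at 20°C should bring the frequency back down in the next generation.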